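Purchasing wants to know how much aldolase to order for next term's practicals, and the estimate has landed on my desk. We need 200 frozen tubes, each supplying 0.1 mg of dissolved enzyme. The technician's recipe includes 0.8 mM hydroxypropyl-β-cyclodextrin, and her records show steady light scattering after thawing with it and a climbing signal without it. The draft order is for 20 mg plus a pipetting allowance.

That order assumes complete recovery, which nobody has measured. Scattering can hold steady with nearly all the enzyme insoluble, provided the clumps no longer grow. Nor does the dose tell me, since submillimolar cyclodextrin helps some proteins while others need tens of millimolar. I will thaw test tubes, spin them, and divide supernatant absorbance by that of never-frozen enzyme. One minus that ratio is the loss. If there is any, I will compare higher doses and other additives by the same spin until it vanishes, and only then size the order.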